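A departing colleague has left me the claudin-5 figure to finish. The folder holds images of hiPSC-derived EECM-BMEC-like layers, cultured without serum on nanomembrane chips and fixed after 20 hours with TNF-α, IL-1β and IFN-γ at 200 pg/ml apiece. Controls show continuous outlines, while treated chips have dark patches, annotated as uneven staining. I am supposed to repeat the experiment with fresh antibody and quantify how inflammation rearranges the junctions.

Those patches may be missing cells, which fresh antibody cannot fix. This combination causes cell loss in such cultures at 50 to 100 pg/ml apiece, well under our dose. Roughly 25 disrupts most barriers, and 10 activates. Since our line could differ, I will run 0, 1, 10, 25, 50 and 100 pg/ml. Before fixing anything, I will check each whole membrane for gaps by phase contrast, then count nuclei after staining. I will interpret junctions only at doses that keep the membrane covered, and report cell loss separately.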